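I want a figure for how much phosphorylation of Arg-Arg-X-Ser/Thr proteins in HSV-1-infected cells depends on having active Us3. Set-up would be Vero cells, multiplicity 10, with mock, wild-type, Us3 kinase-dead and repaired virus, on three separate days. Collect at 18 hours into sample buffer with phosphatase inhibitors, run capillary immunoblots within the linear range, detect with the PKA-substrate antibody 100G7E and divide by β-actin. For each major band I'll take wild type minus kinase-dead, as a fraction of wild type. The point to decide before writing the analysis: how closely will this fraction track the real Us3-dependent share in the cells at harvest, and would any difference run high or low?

My first thought is that 100G7E sees a phosphorylated motif whichever kinase made it, so host PKA will contribute to these bands. However, phosphorylation that continues without Us3 appears in the kinase-dead lane and is subtracted. If a band reads 100 in wild type and 30 in the mutant, I get 70%, and a larger independent host contribution correctly makes that fraction smaller. If Us3 activates PKA, the extra phosphate still depends on active Us3. Shared specificity would therefore undermine a claim of direct phosphorylation, but it doesn't bias the quantity asked for.

Next I wonder whether the two infections leave comparable material. At multiplicity 10 essentially every cell is infected, and Us3 kinase-dead virus generally replicates fairly well in Vero cells. Losing Us3 can increase apoptosis or alter the amounts of some viral proteins, but actin corrects for general cell loss. For a true 70% to read as 80%, the mutant's signal relative to actin would have to be artificially low by a third. I wouldn't expect that across the major bands, particularly if any detached cells are collected. A real change in substrate abundance is part of the overall dependence, although it would matter for a claim about phosphate per molecule. The repaired virus covers unintended mutations.

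Finally, I consider whether the signal changes after harvest. Direct lysis in sample buffer with phosphatase inhibitors stops the enzymes quickly, and measurement within the linear range preserves the ratios, so I see little room for distortion there.

I expect the fraction to track the real Us3-dependent share of each band closely, within ordinary immunoblot error of roughly ten percentage points, with no substantial bias high or low. I would keep the analysis, confirm that repaired virus matches wild type, and describe the result as the share of 100G7E-reactive signal that depends, directly or indirectly, on Us3 kinase activity at 18 hours.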